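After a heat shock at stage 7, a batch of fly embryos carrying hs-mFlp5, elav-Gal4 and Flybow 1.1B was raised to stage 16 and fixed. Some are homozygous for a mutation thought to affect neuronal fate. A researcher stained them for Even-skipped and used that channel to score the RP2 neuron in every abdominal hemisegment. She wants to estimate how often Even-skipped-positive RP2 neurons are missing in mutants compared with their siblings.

Let p be the probability that an Even-skipped-positive RP2 is present, and d the probability of detecting it. The expected fraction scored positive is f = p × d.

If detection required membership in a switched Flybow clone, d would be small, because recombination appears usually to follow the neuroblast division that gives rise to RP2.

Here an antibody reveals RP2 regardless of recombination. With sound staining, d is approximately 1, so the missing fraction is 1 − f. She should calculate this for each embryo and compare genotypes as usual.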